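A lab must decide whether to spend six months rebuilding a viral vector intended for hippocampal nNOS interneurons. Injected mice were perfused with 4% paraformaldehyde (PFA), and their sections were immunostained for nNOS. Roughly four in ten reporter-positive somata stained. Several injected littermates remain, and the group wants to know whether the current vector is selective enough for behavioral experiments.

The decision rests on how a cell comes to be counted. It must contain nNOS, and the antibody must detect that protein in its soma. Let p be the fraction expressing nNOS and d the probability of somatic detection. Ignoring false positives, observed overlap = p × d.

Rebuilding the vector addresses p. However, 4% PFA can roughly halve d, probably by masking epitopes. An overlap of 0.4 therefore fits either poor targeting or p near 0.8.

To distinguish them, raise d. Fix littermate tissue briefly in 1% PFA, with no 4% perfusion, choosing the shortest time that preserves structure and reporter. Because the gain is not established for every antibody, stain 4% tissue alongside it. Compute 100 × double-positive somata / all reporter-positive somata per mouse.

Use thin confocal planes, since neighboring pyramidal cells will now stain too. Cells positive only in their processes keep d below one, so the result is a minimum. Consider rebuilding if overlap stays low and recombinase-negative controls also point to leak.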